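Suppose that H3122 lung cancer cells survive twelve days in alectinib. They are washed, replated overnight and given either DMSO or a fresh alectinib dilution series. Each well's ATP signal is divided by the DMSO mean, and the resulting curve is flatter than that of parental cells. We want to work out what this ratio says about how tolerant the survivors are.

Let S be the survivors' signal with ALK active, and vS their signal at a fully inhibitory dose. The quantity we want is v.

ALK can remain suppressed after washing, so the DMSO wells actually give (1 − b)S, where b is the fraction lost to lingering inhibition. Fully inhibited wells still give vS. Therefore:

Observed viability = vS/[(1 − b)S] = v/(1 − b).

If b were one quarter, a true viability of one half would read as two thirds. Growth-rate correction inherits the same faulty control. The real size of b is not established, and one ratio cannot determine two unknowns.

We therefore need independent evidence that ALK is active. Blot identically handled cells on days 0, 1, 3, 7 and 15, and at dosing and readout. With r as phospho-ALK/total ALK:

Recovery = (r_washed − r_on-drug)/(r_parental − r_on-drug).

ERK and AKT cannot substitute, since bypass signalling can reactivate them. Rechallenge as soon as recovery nears one, because tolerance also fades off drug. Include parental, continuously treated and freshly washed cells, and report changes from starting counts too.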